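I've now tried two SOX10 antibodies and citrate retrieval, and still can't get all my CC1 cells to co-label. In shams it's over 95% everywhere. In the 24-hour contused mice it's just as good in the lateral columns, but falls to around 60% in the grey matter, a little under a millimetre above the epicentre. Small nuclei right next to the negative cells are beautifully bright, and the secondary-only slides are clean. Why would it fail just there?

My best bet is that the SOX10 stain is working and those cells are neurons that have become CC1-positive. Bright neighbouring nuclei and the same result with two antibodies argue against technical failure, so I'd stop optimising retrieval.

- Neurons fit the place and timing. By 24 hours after contusion, CC1 can label them in grey matter near the lesion while still working in shams and injured white matter. The mechanism is unclear, and secondary-only slides can't exclude it.
- They may be astrocytes. CC1 recognises QKI7, which isn't exclusive to oligodendrocytes, and it can label reactive astrocytes after injury.
- They may be injured oligodendrocytes that have lost SOX10 before CC1. That is quite plausible at 24 hours, when grey matter damage extends beyond the epicentre.

Start with your existing images, comparing cell size and DAPI through the z-stack. Large bodies with large, pale nuclei suggest neurons, while small cells with condensed or fragmented nuclei suggest dying glia.

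Then stain adjacent sections for CC1 and SOX10 with NeuN first, then SOX9, alongside a sham. NeuN can fade after injury, so a fluorescent Nissl stain is a useful backup. Nuclear SOX9 is easier to assign to an astrocyte than GFAP. If neither marker accounts for them, try Olig2 with TUNEL.

For now, count cells with both CC1 and SOX10 as oligodendrocytes and report the CC1-only cells separately as unidentified and possibly neuronal, both per unit area. Stable double-positive density would suggest that other cells have gained CC1.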